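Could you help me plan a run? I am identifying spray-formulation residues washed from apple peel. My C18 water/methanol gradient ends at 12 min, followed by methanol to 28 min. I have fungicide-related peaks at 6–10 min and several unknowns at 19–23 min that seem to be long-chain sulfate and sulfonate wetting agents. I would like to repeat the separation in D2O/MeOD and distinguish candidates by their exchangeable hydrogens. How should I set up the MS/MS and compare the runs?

The usual approach is to centre narrow windows on the original retention times, and it could miss all your wetting agents. Surfactants with a polar head and a long apolar tail that normally emerge in the methanol hold can come out up to about ten minutes sooner in D2O/MeOD, as sharper peaks packed near the gradient's end. The mechanism is unsettled, and pKa arguments can point the wrong way.

First, sort your targets by likely structure and by whether they elute before or after 12 min. The fungicide peaks can start with ±0.4 min.

Second, and most importantly, acquire and match every late target from 10 min to about 25 min. Look at 12–15 min first, but keep the whole span, because some late compounds do not shift.

Third, calculate precursors for each candidate with n hydrogens on O, N or S. Relative to the ordinary ions, [M+D]⁺ rises by (n+1) × 1.00628 and [M−D]⁻ by (n−1) × 1.00628. Isolate about 1 m/z, and watch for carbon-13 peaks only 0.0029 Da below a single deuterium shift. Put the masses on an inclusion list. Expect about half the usual signal, and weak negative ions may disappear, although sharpened peaks can be taller.

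Fourth, run standards in both eluents, including surfactants that elute in your hold. The evidence is limited to one laboratory and column type, so check direction and size with spiked peel wash too. Plot deuterated against normal retention, then tighten the gradient and hold windows separately.

Fifth, confirm each pair by accurate mass, corresponding fragments and homologues moving consistently. Fragments can gain deuterium in the collision cell even from an unlabelled precursor, so base the count on the precursor.

Finally, if a wetting agent seems to have vanished, extract its predicted masses from the earlier full scans before you add any run time.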